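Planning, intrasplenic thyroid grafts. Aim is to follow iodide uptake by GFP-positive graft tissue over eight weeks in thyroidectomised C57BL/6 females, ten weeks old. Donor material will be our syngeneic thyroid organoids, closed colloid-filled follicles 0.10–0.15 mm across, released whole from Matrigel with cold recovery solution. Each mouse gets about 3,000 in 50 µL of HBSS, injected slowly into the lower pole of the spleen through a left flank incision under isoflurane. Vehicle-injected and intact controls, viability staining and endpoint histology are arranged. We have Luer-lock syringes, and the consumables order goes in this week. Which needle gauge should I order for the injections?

The usual fine needles for splenic injection are chosen for single cells, and I'm injecting hollow spheres up to 150 µm across that need to arrive closed. A 30G bore is about 160 µm, barely one follicle wide. A 27G, at about 210 µm, would pass them singly but invites jams and squeezing, and a burst follicle could still stain as viable. A thin-wall 25G gives roughly 300 µm, while a standard 23G gives about 340 µm.

Is the suspension crowded enough to need the larger one? A 125 µm follicle occupies about a nanolitre, so 3,000 make about 3 µL, or six percent of the dose. That should flow through two follicle diameters if I push slowly and keep it dispersed. Going to 23G gains little bore and leaves a bigger hole in a small, vascular organ, with more bleeding and backflow. Escape to the liver matters for single cells injected this way, but whole follicles should lodge more readily in the pulp, and gauge wouldn't control that anyway.

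What does bother me is the hub. An ordinary Luer syringe and needle can hold back as much as my entire 50 µL. With a solution, priming takes care of that. These follicles will settle in HBSS within a minute or so, and can collect in the recess around the needle entrance. I could deliver the right volume with a small and variable share of the tissue, then mistake poor iodide uptake for poor engraftment.

I'll order half-inch, thin-wall 25G needles with low-dead-space hubs that fit our Luer-locks, and resuspend and load each dose just before injecting it. I'm fairly confident in the bore, though less so in the delivered fraction. Before any surgery, I'll push one full dose into a dish at the intended angle and speed, and count the intact follicles that come out. That covers both breakage and retention while there is still time to change the order.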